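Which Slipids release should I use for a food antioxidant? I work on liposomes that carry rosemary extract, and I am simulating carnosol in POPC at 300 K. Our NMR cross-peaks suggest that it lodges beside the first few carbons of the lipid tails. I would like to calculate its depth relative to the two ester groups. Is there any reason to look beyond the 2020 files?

Most people would take the 2020 files and check the area per lipid. That check passes even though the update makes the sn-1 order error roughly four times larger and erases the depth difference between your reference esters. Start with the original, and run both without carnosol. Compare each chain's order with NMR, watching for sn-1 C2 or C3 hydrogens that differ by over 0.02. Then confirm that the sn-1 ester lies nearer the midplane than sn-2, beyond block-averaged error. How carnosol responds is unknown, so try both before claiming a chain preference.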